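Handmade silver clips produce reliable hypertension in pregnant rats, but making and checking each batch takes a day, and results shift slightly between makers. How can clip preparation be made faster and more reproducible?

Form every clip around a steel spacer in a simple jig, so that the tool sets the gap rather than the maker's hand. Then make enough for the whole study at once and reuse them.

1. Buy silver strip already cut to the width and thickness of your successful clips. Order one lot in one temper, because hardness affects springback, and cut lengths against a fixed stop.

2. Use feeler gauge blades as spacers. For the usual rat RUPP gaps, a 0.008 inch blade gives 0.203 mm for the aorta and a 0.004 inch blade gives about 0.10 mm for the ovarian arteries. Measure your best existing clips first and match those.

3. Deburr each blank, fold it over the blade, and close it in a small, smooth-jawed vise or arbor press with a hard stop. This keeps the arms parallel and the closure consistent.

4. Check each clip with go and no-go gauges, using about 0.01 mm either side of target as a starting tolerance. Slide them in gently, since silver opens easily. Photograph one clip in ten against a stage micrometer to catch taper.

5. Pool the accepted clips, sterilize them in packs for one animal, and allocate them randomly so that maker never tracks with treatment.

6. Recover clips at necropsy, then clean, regauge and autoclave them. Hold them by the bend, because squeezing the arms during placement undoes your calibration.

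If you use hundreds a year, have a workshop cut slots in titanium blocks by wire electrical discharge machining. These cost more initially but hold their gap, although their bulk needs testing at the ovarian sites. Without a workshop, ask a supplier for preformed clips and gauge them on arrival.

Before switching, compare old and new clips in about six dams each, checking day 19 pressure, fetal weight and resorptions for large shifts. If matched gaps still give different results, standardize clip position and dam weight next.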